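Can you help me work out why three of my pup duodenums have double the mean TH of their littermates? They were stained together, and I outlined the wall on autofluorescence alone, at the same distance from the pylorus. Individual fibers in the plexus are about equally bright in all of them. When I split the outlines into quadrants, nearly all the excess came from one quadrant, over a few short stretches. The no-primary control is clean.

My best bet is that those three outlines include axon bundles entering from the mesentery. Sympathetic bundles run with the arteries there and are so rich in TH that a few scraps could double the mean. On autofluorescence, adherent mesentery or pancreas easily passes for wall, and equally bright plexus fibers argue against a staining difference.

Overlay TH on your outlines and view the hot stretches in 3D and in cross section. Thick bundles or sleeves around vessels arriving from outside the muscle would confirm it. Redraw all samples along the outer muscle edge, blinded but with TH visible, since bundles lying against the wall can otherwise stay in. Cut them out by following their course, as a brightness cutoff could also remove plexus. Keep only wall with both plexuses intact on a 3D surface view, because peeled muscle is easy to miss and can lower the mean. Then see whether the three fall into line. If the edge is unclear, exclude the same mesenteric sector from every sample.

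If the bundles lie within the wall, you may have caught normal nerve entry points, which are spaced unevenly. Measure a longer segment or report those bundles separately. If you see clusters of rounded TH cell bodies outside it, they are probably attached ganglia or paraganglia and should also be masked out.

I'd only suspect a real innervation difference if the excess persists within the wall over a longer segment. Next time, leave a similar narrow fringe of mesentery on each piece for orientation, and measure fiber length per wall volume, which thick bundles distort much less than mean intensity.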